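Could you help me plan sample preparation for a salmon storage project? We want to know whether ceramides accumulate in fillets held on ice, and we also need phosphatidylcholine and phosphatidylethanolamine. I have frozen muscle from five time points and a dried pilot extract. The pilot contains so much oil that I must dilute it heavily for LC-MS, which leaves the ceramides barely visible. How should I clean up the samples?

The usual way to remove oil is to shake the extract with hexane and 95% methanol, but that much water sends ceramides into the hexane. Compared with anhydrous methanol, expect to lose more than half their signal at 5% water and about a quarter at 2%. Your phospholipids will stay in the methanol either way, so they will give no warning.

Start at 2% water, which generally removes most triglyceride. Add class-matched standards, including a deuterated ceramide, before extraction. To dried extract from about 3 mg of muscle, add 2 mL of hexane and 1 mL of methanol containing an accurately measured 2% water by volume. Vortex three times for 30 seconds and centrifuge for five minutes. Dry the lower layer under nitrogen at 30°C, then reconstitute it with less dilution than your pilot needed.

Oily fish may behave differently, so first partition pooled extract in triplicate at 0%, 2% and 5% water. Analyze both layers, confirm that the standards track the native lipids, and choose the least water that removes enough triglyceride.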